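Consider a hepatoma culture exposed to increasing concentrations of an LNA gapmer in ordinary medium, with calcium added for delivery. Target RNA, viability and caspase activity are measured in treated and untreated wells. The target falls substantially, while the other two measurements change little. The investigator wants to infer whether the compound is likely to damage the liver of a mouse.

Start from the energy budget: ATP supply is the sum of glycolytic and oxidative production. Mitochondrial injury, which appears to contribute to gapmer toxicity, reduces the second term. In hepatoma cells given glucose, the first term can cover much of the loss. A weak response is therefore compatible with both successful delivery and real toxicity.

To expose the injury, shrink the glycolytic term. Galactose feeds glycolysis too slowly to sustain these cells without respiration. It follows that the dosing medium should be glucose-free DMEM plus 10 mM galactose and 10% FBS, with 9 mM CaCl₂ added to preserve uptake. Damage takes time to accumulate, so allow two to five days at concentrations up to 2–3 µM.

The sugar also affects growth, which requires a denominator matched for sugar and calcium:

Relative response = (treated − blank) / (oligo-free − blank).

Falling viability or rising caspase activity with dose is then a warning, provided untreated cells are healthy. This reasoning has had little validation with gapmers, so confirm that known toxic and tolerated compounds separate.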